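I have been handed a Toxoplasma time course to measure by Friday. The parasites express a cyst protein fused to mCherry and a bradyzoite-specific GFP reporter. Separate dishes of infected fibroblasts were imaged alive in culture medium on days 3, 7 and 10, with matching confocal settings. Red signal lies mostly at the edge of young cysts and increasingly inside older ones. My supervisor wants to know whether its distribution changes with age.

These pictures arise from the fusion protein's own fluorescence, recorded wherever it sits in a living cyst. An inward shift would worry me in antibody-stained samples, because saponin left in the buffers can strip a protein such as GRA5 from mature cysts. There I would use a 10-minute pulse of 0.01% saponin and detergent-free buffers, with more strongly permeabilized companions to show the young walls.

But these dishes were alive in medium. No detergent touched them and no antibody had to get in, so extra permeabilization conditions would answer nothing. I can measure the images I have.

I will pick cysts by transmitted light, confirm GFP, and outline each at its widest plane. After checking for saturated pixels, I will measure red intensity in concentric one-pixel layers, subtract background, and scale each profile to its maximum. For each day I will also divide cysts with a red rim by cysts imaged.

If the older profiles consistently carry more interior signal, I will report that the tagged protein's distribution shifts inward with age.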